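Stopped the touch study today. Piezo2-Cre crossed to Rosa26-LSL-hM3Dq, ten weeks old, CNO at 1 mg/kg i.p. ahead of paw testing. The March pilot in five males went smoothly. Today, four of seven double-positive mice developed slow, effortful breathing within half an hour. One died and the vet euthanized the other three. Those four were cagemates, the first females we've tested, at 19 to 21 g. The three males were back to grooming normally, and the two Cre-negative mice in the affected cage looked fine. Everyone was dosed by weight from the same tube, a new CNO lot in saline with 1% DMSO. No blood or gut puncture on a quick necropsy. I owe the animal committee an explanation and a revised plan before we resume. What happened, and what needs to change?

The likeliest explanation is that females of this cross are far more vulnerable to CNO than males. Doses that males tolerate can kill them, and breathing can become labored above roughly 0.01 mg/kg, so your male pilot could not establish a safe dose. The probable but unproven mechanism is hM3Dq activation in Piezo2-expressing airway afferents, which can cause apnea. The cross also captures cells that expressed Piezo2 during development, including non-neuronal ones. The healthy Cre-negative cagemates argue against contamination, solvent toxicity or a cage illness.

Sex, cage and possibly litter are confounded in your cohort, so also rule out a stronger new lot and broader expression through germline recombination.

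I would give the committee that as a probable explanation, with this plan:

1. Suspend dosing in this cross, including males pending review. Keep the tube, both lots, carcasses and ear clips, and request heart and lung histopathology promptly.
2. Recheck calculations and have the solution assayed for concentration and clozapine. Confirm the salt form, since equal weights of free base and dihydrochloride contain different amounts of CNO.
3. Check parentage, reporter copy number and the recombined allele. Compare receptor expression in nodose ganglia, brainstem, heart and lung between affected and unaffected mice. Ectopic expression would implicate breeding, while a stronger solution would implicate dose.
4. Restrict expression for the touch study, using Piezo2-Cre mice without the Rosa26 hM3Dq allele. Deliver Cre-dependent AAV to the paw, or failing that the lumbar intrathecal space, and check for vagal and upper thoracic labeling before dosing. Paw illumination with a Cre-dependent opsin is a good alternative that avoids systemic activation. Pilot either approach in both sexes, one mouse at a time, and analyze them separately.
5. Stop dosing females of this cross altogether, since no safe, effective dose is established. Even tiny intrathecal CNO doses can impair their breathing, intraplantar CNO can still reach the circulation, and deschloroclozapine activates the same receptor. If the cross is essential, seek approval for males only, with supervised dose-finding on the new lot starting around 0.01 mg/kg.
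6. Monitor breathing continuously for an hour, ideally with oximetry, then regularly until recovery. Have oxygen, warmth and the vet available, since there is no established reversal agent. Labored breathing or cyanosis should trigger immediate euthanasia and halt the study.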